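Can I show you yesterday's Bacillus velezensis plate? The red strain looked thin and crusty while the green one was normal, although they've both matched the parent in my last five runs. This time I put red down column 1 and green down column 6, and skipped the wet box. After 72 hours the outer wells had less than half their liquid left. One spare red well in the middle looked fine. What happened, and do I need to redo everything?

My best bet is evaporation, so I'd repeat just this plate. Losing over half the liquid concentrates the medium and can leave a thin, crusty film. Five good runs and a normal red well in the middle both suggest the strain is fine. Green may have been on an edge too, but plates often dry unevenly, especially near a fan or door. Since strain and position changed together, I'd leave the whole plate out of your comparison, including green, and keep the earlier runs.

For the repeat, bring back the wet box, fill the perimeter wells with sterile water, and mix red, green and parent across the inner wells. Aim for at least three wells each, using a second plate if needed, and keep your usual medium, inoculum and timing. Weigh the plate at the start and at 72 hours as an easy check, aiming to lose less than about 10% of the liquid.

If red is still thin in well-humidified inner wells, you may have picked a variant, which happens readily with Bacillus. Restreak from the freezer stock and compare three colonies with the parent. Only consider rebuilding the strain if those fail too.

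I'm going on your description, but do photograph the plate, including that middle well, for comparison with the repeat.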